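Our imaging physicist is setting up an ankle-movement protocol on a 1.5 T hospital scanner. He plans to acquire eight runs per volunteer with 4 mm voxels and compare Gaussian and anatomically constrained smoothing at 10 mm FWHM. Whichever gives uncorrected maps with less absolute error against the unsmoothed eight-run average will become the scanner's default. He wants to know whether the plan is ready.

These voxels are about as wide as cortex is thick, so the constrained smoother will average fewer of them than the Gaussian. That possibly contributes to its expected lead. More importantly, on this kind of motor score, both lose to no smoothing.

He should add an unsmoothed arm and narrower widths, and exclude each scored run from its reference. He should then smooth white noise on each volunteer's grid, narrow the Gaussian until both methods leave similar gray matter variance, and rescore. Constrained smoothing should become the default only if it beats both that Gaussian and no smoothing.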